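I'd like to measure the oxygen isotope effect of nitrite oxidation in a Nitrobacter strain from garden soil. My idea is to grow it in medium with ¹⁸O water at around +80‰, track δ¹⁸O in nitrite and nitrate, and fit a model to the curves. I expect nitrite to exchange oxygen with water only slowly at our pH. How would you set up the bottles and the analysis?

Use about four waters, from unlabelled to roughly +110‰, in triplicate, with each cell batch split across them. In dense Scalindua anammox cultures, fitted oxygen effects drift with the water label. For Nitrobacter that is a risk to check, even with slow exchange, and one water cannot check it.

Fit every bottle separately with an exchange term, then plot the estimates against water δ¹⁸O. This reveals any drift but won't remove it. Pool only precise estimates that agree and aren't just echoing their priors. Otherwise, report each water's value and carry the range as uncertainty.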